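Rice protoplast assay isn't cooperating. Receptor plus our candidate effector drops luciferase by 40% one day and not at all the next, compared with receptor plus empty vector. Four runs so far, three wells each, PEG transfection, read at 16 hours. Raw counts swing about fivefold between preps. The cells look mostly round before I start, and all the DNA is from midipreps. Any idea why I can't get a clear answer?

My best bet is that variable protoplast health and transfection are blurring a modest response. Round cells can still transfect poorly, and a 40% drop is easily lost with three wells.

1. Preps probably differ. Use sheaths from 7 to 10 day old seedlings, count out 200,000 cells per transfection, and time the 20% final PEG incubation to 15 minutes. Aim for over 80% viability by fluorescein diacetate and at least 40% GFP transfection.
2. Midipreps can differ in toxicity. Make one endotoxin-free batch of each plasmid and keep total DNA constant at 10 to 20 µg.
3. The receptor may kill cells by itself, leaving little signal to lose. If so, try threefold and tenfold less.

To separate these, run reporter alone, receptor alone, effector alone, both together, and a known pair such as RGA4/RGA5 with AVR-Pia, all with luciferase and balanced with empty vector. An erratic known pair points to cells or DNA, while low counts with receptor alone suggest autoactivity.

Use four separate transfections per treatment on three days, and analyse log ratios to each day's receptor control. Avoid normalising to co-transfected Renilla, since death removes that too.

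If the known pair works consistently and yours doesn't, recognition of this construct is weak or absent. Blot for both proteins, check that the signal peptide was removed, and try Nicotiana benthamiana. Before dropping the candidate, also test the full-length protein and a shorter deletion, since cutting at the predicted site can remove residues needed for stability or recognition.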